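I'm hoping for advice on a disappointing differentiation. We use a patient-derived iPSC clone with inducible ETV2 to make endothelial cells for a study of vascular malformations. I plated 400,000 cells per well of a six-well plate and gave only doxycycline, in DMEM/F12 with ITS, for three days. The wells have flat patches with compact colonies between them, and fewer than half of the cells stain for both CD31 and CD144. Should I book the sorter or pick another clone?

Before doing either, drop the ITS and seed more densely. ITS supplies insulin, which lowers purity when ETV2 is the only driver, and your colonies are probably unconverted cells. Do not turn to Advanced DMEM/F12 or standard B-27, since both contain insulin too.

Plate about 2 million single cells per well on Matrigel in mTeSR with 10 µM Y-27632. After 24 hours, check that they are nearly confluent, rinse, and add plain DMEM/F12 with 1 µg/mL doxycycline, leaving out serum and growth factors. Refresh it on each of the following two days and collect with Accutase at 72 hours.

You should see an even cobblestone layer and over 95% double-positive cells. You will recover fewer cells than you plated, which is normal in this medium. Calculate viable cells harvested × double-positive fraction ÷ cells seeded, and plan your wells from that.

These conditions rest on very few lines, so try 1, 2 and 3 million cells per well in three independent runs before judging your clone.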